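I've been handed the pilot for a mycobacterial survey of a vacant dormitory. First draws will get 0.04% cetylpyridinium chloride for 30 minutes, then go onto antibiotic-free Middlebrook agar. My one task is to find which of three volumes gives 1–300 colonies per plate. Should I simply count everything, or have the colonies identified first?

A total can hide contributions from things I'm not after, much as pollutants in absorbed fat inflate the reading from a silicone tissue sampler. In stagnant water with heavy background, so many competitors can outlast this treatment that under a tenth of isolates are mycobacteria, even when qPCR is high.

That may well happen here. To mislead me, though, the total would have to be reported as mycobacteria, and I'm only asking how full the plates get. A colony counts towards the 300 whatever its species, so no identification could change my answer.

I'll plate the three volumes, count every colony, and record which volumes fall within range.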